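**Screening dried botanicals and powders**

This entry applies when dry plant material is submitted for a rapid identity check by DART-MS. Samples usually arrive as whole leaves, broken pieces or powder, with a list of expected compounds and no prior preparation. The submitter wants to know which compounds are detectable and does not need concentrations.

1. Enclose leaves as well as powders, because leaves in bare forceps can scorch and shed into the inlet, contaminating later runs.
2. Fold a 7 cm filter paper twice into a cone. Its pores pass analytes but retain solids.
3. Load the tip with 10 mg of leaf or 20 mg of powder, and clamp it shut to prevent spills.
4. Centre the tip in the helium for 30 seconds to desorb compounds, starting at 350 °C for leaf or 200 °C for powder.
5. Run empty cones first and after strong samples to reveal background and carryover.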